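Dear student,

A geneticist estimating adaptive evolution would naturally think it cautious to discard very common variants. But without recombination, beneficial mutations can drag mildly harmful ones to high frequency. The cutoff removes the evidence of this, and adaptation is overstated. Any exclusion can mislead when the things excluded differ from the things kept.

That brings me to your proposal.

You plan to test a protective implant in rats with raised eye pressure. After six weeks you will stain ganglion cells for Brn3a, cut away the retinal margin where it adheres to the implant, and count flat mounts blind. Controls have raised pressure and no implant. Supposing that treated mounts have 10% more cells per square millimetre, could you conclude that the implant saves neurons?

One group will have something selectively removed before you measure it, and an average then shifts toward whatever remains. Your scissors are the geneticist's cutoff, and the margin is the discarded class of variants. It holds about 500 ganglion cells/mm², against 1,500–3,000 farther in. Removing 13% of the area at a third of the mean density would produce your whole 10% without saving one neuron.

So you couldn't yet claim protection. Losing sparse periphery inflates whole-mount density and lowers total counts, however well you count. Mark the superior pole at dissection, close the relief cuts computationally, and align all the outlines on the optic disc. Then calculate one density per rat within the region that every retina retains. Report it beside the whole-mount figure. If the advantage shrinks, suspect unequal trimming, and if it persists, claim it for that region only.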